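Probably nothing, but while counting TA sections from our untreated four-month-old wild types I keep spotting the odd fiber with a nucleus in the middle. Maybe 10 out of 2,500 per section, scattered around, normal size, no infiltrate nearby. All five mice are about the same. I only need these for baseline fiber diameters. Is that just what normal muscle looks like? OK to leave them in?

Yes, that's what normal muscle looks like, and you can leave them in. Ten in 2,500 is 0.4%, comfortably within the 1 to 2% or less usually seen in healthy adult mouse limb muscle. They probably reflect occasional repair from everyday wear. Scattered, normal-sized fibers with no infiltrate, at a similar frequency in all five mice, give no reason to suspect anything more.

So few fibers won't meaningfully shift your diameters, and including them keeps the baseline representative. Just use the same inclusion rule for any groups you compare later. If you aren't already using minimum Feret diameter, it's the best choice because it is least affected by slightly oblique sectioning.

Since you've already counted them, jot down the percentage for each mouse as a handy reference for any later injury or disease work, and carry on with your measurements.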